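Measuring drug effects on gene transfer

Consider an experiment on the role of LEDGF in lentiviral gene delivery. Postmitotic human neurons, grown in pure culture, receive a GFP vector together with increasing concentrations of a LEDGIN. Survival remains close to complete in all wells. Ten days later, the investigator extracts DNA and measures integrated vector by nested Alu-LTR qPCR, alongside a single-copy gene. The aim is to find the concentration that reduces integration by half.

The interpretation of a late provirus count depends on whether the population has changed since integration. Among proliferating primary T cells, those expressing viral genes appear to be outgrown. A drug that silences proviruses then preserves them relative to the control, masking its inhibition of integration. That setting requires a measurement around day 3 and a retention check around day 7.

These neurons neither divide nor die in appreciable numbers. Expressing cells cannot be overtaken, so the day 10 sample represents the cells originally transduced, and the ordinary analysis applies.

First, subtract the signal of a control reaction lacking the Alu primer, which accounts for amplification from unintegrated templates. This matters because nondividing cells do not dilute episomal DNA. Next, normalize to the single-copy gene to obtain integrated copies per cell. Divide each treated value by the vehicle value, fit the ratios against log concentration, and read off the concentration at 0.5. As with any Alu-based assay, altered insertion sites may affect detection efficiency, but no correction for harvest time is needed.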